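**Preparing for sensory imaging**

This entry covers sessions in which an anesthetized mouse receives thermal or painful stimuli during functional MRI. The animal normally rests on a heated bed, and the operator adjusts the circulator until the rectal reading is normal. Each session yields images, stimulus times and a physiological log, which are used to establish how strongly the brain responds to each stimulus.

1. Calibrate thin fiber-optic probes inside the magnet, because the field can shift readings.
2. Once core temperature settles, measure between skin and bed, directly above the pipes. With floor heating alone, this patch replaces the body's heat deficit and can reach a noxious 44–47 °C while the back remains around 35 °C.
3. Log sites separately for every setup, since averages conceal hot spots and cradles differ greatly.
4. If contact exceeds about 39 °C, warm the enclosure to about 36 °C and remeasure. Reducing heat loss lets the bed run cooler.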